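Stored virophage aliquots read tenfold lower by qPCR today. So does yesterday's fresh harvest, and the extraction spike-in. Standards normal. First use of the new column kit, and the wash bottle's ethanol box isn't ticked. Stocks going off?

Your stocks are very probably fine. The fresh harvest and spike-in fell by the same amount while the standards held, which points to the extraction, most likely wash concentrate used without ethanol. That lets DNA wash off the column.

- Ask whoever opened the kit whether ethanol went in. If nobody knows, use a new bottle, add the stated volume of 96 to 100% ethanol, then tick and date it. Don't top up the doubtful one, and check the second wash buffer if there is one.
- Re-extract one stored aliquot and the fresh harvest, each with spike-in, using the suspect and correctly prepared wash side by side. Include the old kit if any remains. Recovery with the new wash settles it.
- If both washes give low results, run the eluate neat and diluted tenfold. A gap well below the expected 3.3 cycles indicates inhibition, often from residual ethanol or salt, so add a dry spin before eluting.
- If dilution behaves normally, check the binding step, elution volume and any carrier requirement, and go back to the old kit if recovery stays poor.

Repeat today's extractions from the original samples rather than multiplying by ten, because losses can vary between columns. There is no reason to remake or discard the stocks.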